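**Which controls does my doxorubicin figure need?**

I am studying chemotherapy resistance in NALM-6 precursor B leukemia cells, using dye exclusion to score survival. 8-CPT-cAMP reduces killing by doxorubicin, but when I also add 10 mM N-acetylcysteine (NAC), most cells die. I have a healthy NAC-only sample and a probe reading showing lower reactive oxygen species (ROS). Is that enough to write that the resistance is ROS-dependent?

**Best answer**

People usually check NAC alone and confirm that ROS falls, but both checks miss a lethal interaction. In precursor B leukemia cells, NAC plus 8-CPT-cAMP causes apoptosis without any DNA-damaging treatment, apparently independently of scavenging. That could explain your result.

Leave out doxorubicin and compare vehicle, each compound and the pair at 24 hours. Clear excess death with the pair disqualifies that scavenger, and subtraction cannot repair it. Repeat using 100 μM ascorbate, added an hour before the agonist, provided it passes the same check and lowers ROS.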